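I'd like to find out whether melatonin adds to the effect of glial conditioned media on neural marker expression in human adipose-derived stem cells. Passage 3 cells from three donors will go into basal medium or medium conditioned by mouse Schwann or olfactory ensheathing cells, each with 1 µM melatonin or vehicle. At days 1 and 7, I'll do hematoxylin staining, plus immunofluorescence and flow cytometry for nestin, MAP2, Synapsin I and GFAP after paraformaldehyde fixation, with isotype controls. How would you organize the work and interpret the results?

The melatonin dose deserves a moment, because stressed stromal cells can retract into neuron-like shapes and stain more brightly. However, 1 µM is roughly a thousandfold below the millimolar range where melatonin toxicity usually becomes a concern, so a week of exposure is unlikely to harm them. Your basal medium with melatonin arm also shows what it does alone. Keep the dose.

Run all six conditions side by side for each donor, giving 36 donor, condition and time combinations, with parallel wells for each readout. Match seeding density, serum, vehicle and feeding schedule, use one pooled batch of each conditioned medium, and add fresh melatonin at every change. Permeabilize for all four markers, keep acquisition settings constant, and score images blind. Record percent positive and median fluorescence, since undifferentiated adipose cells can already express some nestin.

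Calculate melatonin minus vehicle within each medium and donor, treating donors as your three replicates. A consistent increase in conditioned medium means melatonin adds to its effect. An increase larger than that in basal medium suggests an interaction, although three donors will resolve only large effects.

Early nestin followed by higher MAP2 and Synapsin I at day 7, with process-bearing cells on hematoxylin staining, would support a neuron-like marker profile, while rising GFAP would suggest a glial-like one. If conditioned medium raises the markers equally with melatonin and vehicle, melatonin adds nothing detectable at this dose.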